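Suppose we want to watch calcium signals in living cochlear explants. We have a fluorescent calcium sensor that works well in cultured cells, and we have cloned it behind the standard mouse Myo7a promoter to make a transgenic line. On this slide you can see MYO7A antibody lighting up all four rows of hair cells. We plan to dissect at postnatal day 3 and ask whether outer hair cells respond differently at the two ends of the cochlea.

Change that promoter first, or you will have almost nothing to image in basal outer hair cells. The antibody sees several MYO7A isoforms, but the promoter follows only the canonical one. It is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, which apparently use another transcription start. Build CAG, a floxed stop cassette, the sensor and polyA, then cross to an early driver such as Atoh1-Cre. Before recording, confirm that outer hair cells in every turn contain the sensor on day 3.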